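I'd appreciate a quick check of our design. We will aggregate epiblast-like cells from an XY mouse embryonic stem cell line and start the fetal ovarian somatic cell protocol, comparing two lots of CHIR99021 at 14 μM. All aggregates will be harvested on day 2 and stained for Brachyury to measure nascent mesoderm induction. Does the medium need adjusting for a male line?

Your Brachyury signal arises as early WNT activation drives epiblast-like cells into mesoderm, before gonadal sex is specified. A male line needs an adjustment when it is grown on to make Sertoli-like cells. It otherwise turns female-like, so you would add the WNT inhibitor IWR1 at 20 μM on day 4 and look for increased Amh and decreased Foxl2 against vehicle on day 8. Your cultures end on day 2, well ahead of that choice. Use the standard medium, treat both lots identically, and compare the Brachyury-positive fractions as planned.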